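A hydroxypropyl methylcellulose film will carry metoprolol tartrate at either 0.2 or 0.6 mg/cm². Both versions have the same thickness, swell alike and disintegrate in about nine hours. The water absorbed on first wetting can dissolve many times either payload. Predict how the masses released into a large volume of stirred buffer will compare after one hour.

Model answer: Raising the load in a persistent gel recalls systems where concentrated material separates out and the response declines. Amorphous nanoparticles of poorly soluble drugs can release less total mass at higher loading, probably by supersaturating the gel and precipitating there, so that a faster-disintegrating matrix is needed.

Precipitation requires a concentration above solubility. Here the absorbed water can hold far more than either payload, so the drug stays dissolved and ordinary diffusion applies. With matching thickness and swelling, flux is proportional to the starting concentration. Both films should release about the same percentage, and the 0.6 mg/cm² film should therefore deliver about three times the mass in one hour.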